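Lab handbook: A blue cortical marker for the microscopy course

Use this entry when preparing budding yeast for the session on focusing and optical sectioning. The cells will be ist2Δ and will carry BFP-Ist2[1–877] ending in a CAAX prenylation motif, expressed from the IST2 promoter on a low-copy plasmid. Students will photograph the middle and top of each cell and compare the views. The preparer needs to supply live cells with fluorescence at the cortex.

Ist2 ending at residue 877 causes trouble when nothing replaces its plasma-membrane-binding end. The BFP-tagged protein then mislocalizes and looks aggregated, with results varying among labs, so that version has to be imaged before anyone relies on it. The course construct ends in CAAX, which reattaches the tail to the plasma membrane and restores normal localization. Cortical fluorescence is all the session requires, so prepare the cells in the ordinary way.

1. Take the course plasmid from the stock box and use it as supplied. Its N-terminal BFP leaves the CAAX motif at the extreme C terminus, where it must be for prenylation.

2. Transform the ist2Δ strain by the standard lithium acetate procedure and plate on the appropriate dropout medium. Allow two to three days at 30 °C for colonies, so that only cells carrying the plasmid go forward.

3. On the evening before class, inoculate a colony into selective synthetic medium. Selection maintains the plasmid, and synthetic medium gives less background fluorescence than rich medium.

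4. In the morning, dilute the culture and grow it to mid-log phase. Actively growing cultures contain fewer dead cells, whose autofluorescence distracts beginners.

5. Concentrate the cells with a gentle spin and mount them on agarose pads made with the same medium. The pads keep cells still while students change focus.

6. Have students find cells in transmitted light before switching to the blue channel. This limits bleaching and exposure to violet light.

7. Ask them to photograph a middle section, where cortical signal lies along the cell's edge, and then a top section, where they see the cortex face on. Have them save both images at the same exposure and use the pair for the sectioning exercise.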